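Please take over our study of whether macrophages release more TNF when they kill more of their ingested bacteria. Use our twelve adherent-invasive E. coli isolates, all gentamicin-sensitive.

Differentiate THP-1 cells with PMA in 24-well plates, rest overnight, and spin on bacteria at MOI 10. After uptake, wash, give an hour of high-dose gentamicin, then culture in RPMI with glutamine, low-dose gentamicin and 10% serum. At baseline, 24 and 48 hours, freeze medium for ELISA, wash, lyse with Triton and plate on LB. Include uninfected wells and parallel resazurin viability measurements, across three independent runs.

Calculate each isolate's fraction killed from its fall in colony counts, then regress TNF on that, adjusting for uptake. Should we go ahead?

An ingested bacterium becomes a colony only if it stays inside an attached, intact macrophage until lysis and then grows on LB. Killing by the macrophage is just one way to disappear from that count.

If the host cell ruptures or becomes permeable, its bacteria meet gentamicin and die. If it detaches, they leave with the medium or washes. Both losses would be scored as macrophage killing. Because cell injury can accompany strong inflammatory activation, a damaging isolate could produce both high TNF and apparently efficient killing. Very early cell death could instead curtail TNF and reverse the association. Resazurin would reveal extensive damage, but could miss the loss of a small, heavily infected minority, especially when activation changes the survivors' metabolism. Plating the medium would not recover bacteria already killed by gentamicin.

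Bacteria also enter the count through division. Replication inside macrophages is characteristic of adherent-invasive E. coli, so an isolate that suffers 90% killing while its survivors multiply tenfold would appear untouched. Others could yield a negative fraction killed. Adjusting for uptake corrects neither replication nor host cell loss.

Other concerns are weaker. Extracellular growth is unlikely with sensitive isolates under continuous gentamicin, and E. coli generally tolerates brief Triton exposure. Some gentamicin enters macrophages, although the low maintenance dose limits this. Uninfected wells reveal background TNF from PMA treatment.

The unresolved question is how many bacteria leave their macrophages while still alive. A better assay of host cell death would not answer it, since a few cells could shed many bacteria, and exit need not always involve rupture. If the loss were small and similar across isolates, the ranking would stand. However, isolates that differ in intracellular growth and in the injury they cause may well differ in escape, and a modest steady loss accumulates over two days. The regression could then relate TNF to escape while appearing to relate it to killing. Because gentamicin destroys the evidence, the drug has to be withdrawn briefly for these bacteria to be counted.

The study should therefore proceed only with release measured directly. At several times, including 24 and 48 hours, wash parallel wells twice, add antibiotic-free medium for about two hours, and plate both the entire supernatant and the lysate. Division outside the cells would inflate the result, so follow colony counts in macrophage-free supernatant for each isolate and shorten the window if they rise. Report the supernatant's share of the total beside the net change in intracellular counts, which still includes replication. An isolate with falling counts and high release cannot be scored as efficiently killed.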